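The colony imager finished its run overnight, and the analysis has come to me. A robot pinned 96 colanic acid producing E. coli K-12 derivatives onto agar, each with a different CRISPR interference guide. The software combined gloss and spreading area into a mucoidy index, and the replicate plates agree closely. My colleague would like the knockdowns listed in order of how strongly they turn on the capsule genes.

The camera is precise, but it sees what my eyes would see. Wide, slimy colonies can mainly indicate polymer released from cells. A knockdown that holds its polymer on the surface could get a modest index despite much higher transcription. I will deliver the index as a description of the colonies and leave expression unranked.

Getting that ranking takes RT-qPCR of *wza*, with *rprA* as a second Rcs readout, normalized first to 16S rRNA and then to the parent carrying a control guide. I need exponential and stationary cultures at the screen's temperature and in its medium. Low scorers must be included, since following up only the glossiest hits would preserve the bias.

Cells with attached capsule may also escape harvesting. I will test 1 ml at 3,300 × g for 10 minutes, divide turbidity halfway down by the starting value, and extract from unspun culture wherever cells remain suspended.

Support for this pattern is limited, so a low index does not prove strong activation. Plotting transcripts against the index will show how our library behaves.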